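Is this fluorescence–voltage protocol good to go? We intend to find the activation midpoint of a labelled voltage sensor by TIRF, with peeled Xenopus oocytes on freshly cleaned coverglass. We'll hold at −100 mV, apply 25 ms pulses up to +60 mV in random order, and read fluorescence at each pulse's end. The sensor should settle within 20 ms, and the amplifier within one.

Rundown won't systematically tilt the curve, because you've randomised the order.

The weak point is plotting against commanded voltage when the signal comes from a surface tucked against an insulator. Such a surface is supplied through a long, shallow channel of electrolyte, and can still be charging well after the amplifier has settled. Your oocyte's underside may need tens of milliseconds to get there. Every pulse will achieve less than intended, shifting the apparent midpoint positive.

Before running it, put a conductive, water-swollen polymer between membrane and glass, keeping within TIRF's roughly 100 nm reach. Reduced adhesion alone doesn't guarantee that space. Counterintuitively, the polycation polyethylenimine supplies it. Incubate the clean glass for 30 minutes with about 8.6 mg/mL of the 750 kDa grade in saline, wash extensively, and keep it covered with saline. Test your pulses on di-8-ANEPPS-stained cells, with and without coating. The coated underside should settle within a few milliseconds, and if it doesn't, adjust the coating or reduce the contact area.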